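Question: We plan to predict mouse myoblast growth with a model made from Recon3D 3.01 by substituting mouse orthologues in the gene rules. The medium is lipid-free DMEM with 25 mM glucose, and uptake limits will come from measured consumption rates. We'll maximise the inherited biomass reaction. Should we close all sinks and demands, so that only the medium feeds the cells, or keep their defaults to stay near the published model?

Best answer: Unrealistic uptake limits are the usual concern, but yours will be measured. I'd look instead at the fact that your two options differ in whether material can enter from nowhere. When a network has always been handed an ingredient, nobody need notice that it can't make it. Generic placeholders are especially vulnerable, since they need a bookkeeping link to real molecules.

Recon3D 3.01 has such a gap. Its biomass phospholipids require the generic acyl groups Rtotal, Rtotal2 and Rtotal3, which it can't make from real acyl-CoAs. A default triglyceride sink supplies them by running backwards. Changing gene rules adds no chemistry, so I suspect your version is the same. If so, the defaults will give your myoblasts carbon and energy that DMEM lacks, while closing them will give zero growth.

Take the first option, and test for the gap with temporary demands on palmitoyl-CoA and lysophosphatidic acid. If only the second is blocked, and the block traces to the generic groups, add this cytosolic reaction:

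stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA

Then add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Confirm that all four donors can be made, choosing the octadecadienoyl isomer carefully, because mice can't synthesise linoleate. The patched model should grow on your medium, and should make no ATP or carbon with all uptake closed.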